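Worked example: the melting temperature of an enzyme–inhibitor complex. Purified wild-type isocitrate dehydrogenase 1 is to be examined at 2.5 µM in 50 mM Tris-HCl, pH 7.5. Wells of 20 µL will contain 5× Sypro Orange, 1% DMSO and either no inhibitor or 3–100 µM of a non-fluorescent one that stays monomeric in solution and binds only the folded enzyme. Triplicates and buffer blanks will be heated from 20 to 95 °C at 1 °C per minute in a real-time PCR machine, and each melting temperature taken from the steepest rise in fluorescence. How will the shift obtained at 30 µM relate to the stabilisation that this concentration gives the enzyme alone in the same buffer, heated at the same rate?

Sypro Orange brightens when it binds hydrophobic surfaces exposed by unfolding, so the steepest rise marks the temperature at which the enzyme unfolds fastest. An inhibitor that binds only the folded state delays that event. If there were no stabilisation, the curves with and without inhibitor should rise at the same temperature, unless something else altered the signal.

The main candidate is the dye itself. A compound could fluoresce, or form aggregates that take up dye, but this inhibitor is non-fluorescent and monomeric. Modest quenching would change the height of the transition while barely moving its steepest point. The dye can also favour unfolded protein and lower the melting temperature somewhat, but it does so in both sets of wells, so that offset largely cancels. To alter the shift substantially, it would have to compete strongly for the inhibitor's pocket on the folded enzyme or sequester much of the compound. Neither is suggested here, and a low initial fluorescence followed by a clean transition would argue further against them.

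A second consideration is that Tris becomes more acidic on heating, by roughly 0.02–0.03 pH units per degree, and that unfolding is probably irreversible. Both affect the absolute melting temperature. However, the comparison specifies the same buffer and heating rate, so both apply equally without dye. The 1% DMSO is matched between wells and should have little effect on the difference.

The shift at 30 µM should therefore approximately equal the stabilisation that this concentration gives the dye-free enzyme, in both direction and size, probably to within roughly a degree. The inhibitor is in twelvefold excess over protein, so depletion is slight. The result is reported as the melting temperature with 30 µM inhibitor minus that of the DMSO control, an apparent thermal stabilisation under these conditions.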